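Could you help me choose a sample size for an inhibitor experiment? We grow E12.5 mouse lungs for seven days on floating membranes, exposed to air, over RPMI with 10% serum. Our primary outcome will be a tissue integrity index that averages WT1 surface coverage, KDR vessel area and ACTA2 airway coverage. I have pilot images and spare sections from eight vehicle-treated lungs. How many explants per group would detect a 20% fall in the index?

Rebuild the index before estimating its variance, because two components may not measure integrity. After a week in these conditions, WT1 and KDR can depart from their embryonic patterns in perfectly ordinary controls. More replicates cannot repair that.

Stain your spare sections alongside uncultured E14.5 lung. A marker that works only in the uncultured tissue is probably affected by culture. The evidence for these failures is limited and qualitative, so let your controls decide.

Unless WT1 consistently outlines those controls, remove surface coverage and report mesothelium as not assessable. Neither switching to ALDH1A2 nor scoring only the air-facing side is a safe workaround. Try EMCN in place of KDR, and retain ACTA2 if it validates. TAGLN and POSTN also tend to keep their patterns. Confirm that blinded controls score as normal on the revised index.

Then calculate explants per group as approximately 16 × (SD/difference)², for 80% power at a two-sided 5% significance level. Use the revised control SD and a difference of 20% of the revised control mean. Allow extra lungs, since a small pilot estimates SD imprecisely.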